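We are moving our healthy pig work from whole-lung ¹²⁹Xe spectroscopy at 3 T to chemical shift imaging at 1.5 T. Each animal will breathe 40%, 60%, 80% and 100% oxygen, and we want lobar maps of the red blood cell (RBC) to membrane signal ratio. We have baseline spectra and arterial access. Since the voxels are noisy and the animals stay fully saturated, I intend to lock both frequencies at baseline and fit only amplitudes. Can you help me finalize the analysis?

Estimate the RBC frequency afresh at each oxygen level. In pigs it moves downward with oxygenation, the reverse of human blood, and full saturation does not appear to stop it. Across your range, expect the RBC-membrane gap to shrink from roughly 12 to 10 ppm, a change of about 35 Hz at 1.5 T. Locked frequencies would turn that movement into amplitude errors.

Shuffle the four levels, wait about 20 minutes at each, keep inflation fixed, and leave any gadolinium until last. Sample arterial oxygen pressure (PaO₂) immediately before imaging.

Average the voxels within each lobe and level, and use those spectra to initialize time-domain fits with Lorentzian gas and RBC lines and a Voigt membrane line. The membrane should hold within about 0.1 ppm. If both peaks slide equally, inspect the gas reference.

Then regress RBC shift on PaO₂ for matching lobes, anticipating about −0.01 ppm per mmHg between 180 and 390 mmHg. That slope is a tentative 3 T figure, so verify it on your scanner and use the middle levels to check for curvature.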